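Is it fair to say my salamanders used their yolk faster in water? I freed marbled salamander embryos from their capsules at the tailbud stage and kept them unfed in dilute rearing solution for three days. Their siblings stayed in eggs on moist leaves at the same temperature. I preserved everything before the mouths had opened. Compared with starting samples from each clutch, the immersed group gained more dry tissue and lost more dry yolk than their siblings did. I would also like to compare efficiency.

Yes, that reading is sound. It becomes doubtful with older larvae, which can swallow biofilm or debris in seemingly clean water and gain mass unavailable to siblings in eggs. Yours were all preserved before their mouths opened, so feeding cannot have contributed.

Go ahead with the standard calculation. For each clutch and treatment, divide dry yolk lost by three days to get the rate, and divide dry tissue gained by dry yolk lost to get efficiency. Compare treatments within clutches and report the uncertainty. Faster use need not mean higher efficiency, so present both.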